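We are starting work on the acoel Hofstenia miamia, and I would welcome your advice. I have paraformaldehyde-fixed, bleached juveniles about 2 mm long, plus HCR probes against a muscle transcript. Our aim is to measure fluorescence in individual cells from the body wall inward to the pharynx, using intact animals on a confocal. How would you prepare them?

Start with a 30-minute, 37°C incubation in DEEP-Clear S1 before hybridizing. In planarians, this strongly increases interior labeling and cell brightness, while proteinase K chiefly helps reagents get in and gives S1 no boost. Remove excess probe at room temperature, where planarians yield roughly triple the signal of 37°C washing, and include biological and no-probe negatives. Choose 80% glycerol for mounting, because Scale S4 extinguishes HCR signal. Transfer to acoels is uncertain, so prepare digested and untreated juveniles too, and compare per-cell intensity against depth at identical settings.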